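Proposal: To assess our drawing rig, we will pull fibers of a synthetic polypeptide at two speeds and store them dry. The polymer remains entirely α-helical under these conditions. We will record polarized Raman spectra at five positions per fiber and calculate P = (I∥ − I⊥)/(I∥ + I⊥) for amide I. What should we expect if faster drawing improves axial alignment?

Review: Reading orientation from a single band is risky when that band sums contributors of opposite sign. In silk, aligned α- and 3₁-helices can probably offset each other in amide I, which is why a claim of randomness there also needs isotropy at 1266, 1241 and 1416 cm⁻¹.

That cancellation requires a second kind of helix, and this polymer has only one. Nothing is present to subtract from the α-helical signal.

P should therefore become more positive with faster drawing, toward roughly +0.7 for perfect alignment. A value near zero can be read in the ordinary way, as little net axial alignment. I support using amide I as planned.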